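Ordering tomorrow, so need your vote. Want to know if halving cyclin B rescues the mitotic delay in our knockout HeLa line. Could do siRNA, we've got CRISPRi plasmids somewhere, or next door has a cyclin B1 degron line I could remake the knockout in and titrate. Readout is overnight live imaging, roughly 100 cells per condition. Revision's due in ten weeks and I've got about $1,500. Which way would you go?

I'd go with siRNA. It should give you an answer in five or six weeks within budget. Remaking and validating the knockout in the degron line could consume all ten, and CRISPRi needs its own setup and tuning.

Order two independent CCNB1 siRNAs, a non-targeting control, RNAiMAX and, if needed, a cyclin B1 antibody that works for both blotting and immunofluorescence. That should come to roughly $1,000 to $1,400, depending on your pricing.

Spend the first two weeks titrating from about 0.03 to 10 nM, keeping total siRNA constant with the control. Aim for 40 to 60% remaining at 24 to 48 hours. Compare mitotic shake-off samples on the blot, because the knockout's extra mitotic cells will inflate cyclin B1 in bulk lysate. Also stain individual prometaphase cells, since a 50% drop on a blot could mean that half the cells lost everything.

Image parental and knockout cells with control and both siRNAs, ideally at two doses bracketing half depletion. Take frames every three to five minutes and score nuclear envelope breakdown to anaphase, with your 100 cells per condition in each of three independent experiments. Use transmitted light or an existing histone marker, and measure knockdown in a sister well each time. Score mitotic entry, segregation errors and slippage too, because leaving mitosis without dividing properly is not rescue. The parental arm tells you whether you have corrected the defect or just shortened every mitosis.

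If halving B1 does nothing, try co-depleting B2, which can compensate. If knockdown is too patchy by week three, switch to the degron line and knock out your gene in a pool with Cas9 RNPs, skipping cloning. That is especially attractive if its cyclin B1 is fluorescently tagged, as you can relate each cell's level to its mitotic duration, so ask next door for a flask now. Some degron tags lower protein levels without induction, so even a healthy line might already be below half. Before titrating it, blot it beside untagged cells with your cyclin B1 antibody, and check that the uninduced knockout pool is as delayed as an untagged one.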